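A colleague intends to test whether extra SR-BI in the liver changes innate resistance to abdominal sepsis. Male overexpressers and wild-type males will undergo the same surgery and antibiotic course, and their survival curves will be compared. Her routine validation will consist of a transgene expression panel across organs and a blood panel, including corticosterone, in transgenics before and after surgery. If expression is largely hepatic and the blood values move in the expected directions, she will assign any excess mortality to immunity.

The telling detail is that corticosterone will be compared only with the transgenics' own baseline. It will rise, yet in these males it reaches only around 60% of the septic wild-type level. The expression panel will be falsely reassuring too, because their adrenals are nearly stripped of lipid while hardly expressing the transgene.

She should instead bleed both genotypes 24 hours into sepsis, at one clock time, and regard clearly lower serum corticosterone as a possible adrenal confound.

Above all, both genotypes need a steroid group and a vehicle group. The treatment to use is 6α-methylprednisolone (1.6 mg/kg) with fludrocortisone acetate (40 µg/kg), given subcutaneously in 20 mL/kg saline containing 3% dimethyl sulfoxide straight after cecal ligation and puncture, then at half doses daily for four days. A small pilot should come first, since the wild-type response is uncertain and harm to controls could pass for rescue.

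I recommend approval once the plan includes these groups and measures benefit against vehicle within each genotype.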